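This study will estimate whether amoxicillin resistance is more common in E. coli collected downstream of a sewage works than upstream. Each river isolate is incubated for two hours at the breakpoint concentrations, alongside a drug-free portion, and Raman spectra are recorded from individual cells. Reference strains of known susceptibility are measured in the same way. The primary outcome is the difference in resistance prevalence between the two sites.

Isolates will be called by cell-level voting. Near the minimum inhibitory concentration, susceptible cells can shift in opposite spectral directions or remain unchanged, so averaging could inflate resistance prevalence, and linear boundaries cannot capture both tails. We will subtract the same-isolate, same-day control mean from each spectrum. A radial-kernel support vector machine, trained on untreated versus inhibited susceptible reference cells, will classify every difference. Mostly affected cells at the susceptible breakpoint will mean susceptible, and mostly unaffected cells at the resistant breakpoint will mean resistant. Because supporting evidence is narrow, broth dilution will verify a subset.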